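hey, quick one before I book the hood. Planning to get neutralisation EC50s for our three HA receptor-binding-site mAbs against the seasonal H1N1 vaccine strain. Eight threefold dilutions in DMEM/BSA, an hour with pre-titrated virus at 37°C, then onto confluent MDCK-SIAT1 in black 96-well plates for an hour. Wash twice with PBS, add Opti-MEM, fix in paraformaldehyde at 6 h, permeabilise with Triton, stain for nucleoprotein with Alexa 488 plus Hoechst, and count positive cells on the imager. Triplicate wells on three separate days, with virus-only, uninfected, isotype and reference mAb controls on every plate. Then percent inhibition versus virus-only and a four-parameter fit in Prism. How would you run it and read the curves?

Washing the antibody off after an hour would matter if your mAbs acted mainly on release or spread. Receptor-binding-site antibodies should block attachment, though, and they are present during both preincubation and adsorption, so the timing fits. Using BSA also avoids the sialylated inhibitors in serum that could compete for HA.

The lack of trypsin is fine because you only need one round of entry, and a stock grown to be infectious already carries cleaved HA. Six hours should give clear nucleoprotein staining with little secondary spread. Triton opens the nuclei for staining, and the detection antibody is unlikely to be misled by leftover mAb after washing, particularly when you score nuclear signal within Hoechst masks.

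Virus loses some infectivity during an hour at 37°C, but the virus-only wells share that incubation and diluent, so the loss should cancel. The isotype covers nonspecific effects of added antibody. Too much virus would compress the counts through multiple infections per cell and inflate the EC50s, but your pre-titration lets you choose a dose in the linear range. Eight threefold dilutions span about 2,200-fold, which should be enough with a sensible starting concentration.

I would go ahead as planned, and I am fairly confident the design suits these antibodies. Set the positivity threshold from uninfected wells, express positives as a fraction of nuclei, and normalise to virus-only on the same plate. Fit each day against log antibody concentration in the virus mixture, then report the geometric mean EC50, using the reference mAb to judge drift. Read a curve that never reaches half inhibition as a bound, and report any incomplete plateau alongside its midpoint. The values will describe entry neutralisation of this virus stock in MDCK-SIAT1 cells.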